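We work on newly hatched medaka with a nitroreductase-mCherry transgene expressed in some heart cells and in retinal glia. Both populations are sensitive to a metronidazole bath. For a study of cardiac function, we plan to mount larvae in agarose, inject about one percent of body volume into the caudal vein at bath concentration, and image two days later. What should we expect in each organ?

Best answer: The obvious doubt is whether the enzyme works in medaka, but the line's sensitivity to bathing answers that.

What matters more is the order in which the two tissues meet the dose. Material put into a moving fluid travels for a while as a concentrated slug. A site near the inlet can thus be exposed very differently from one reached after mixing, even if both are equally permeable.

Your heart comes first and your retina later. Someone who averages over the larva will predict that neither is harmed, and someone who reasons from the drug's access to nervous tissue will predict that both are. Each would overlook a possible way to target the heart alone.

In young zebrafish, caudal vein injection can ablate cardiac cells without a detectable fall in retinal cells that have the same transgene. The route supplies the selectivity, probably through first-pass exposure, although that hasn't been measured. The evidence is limited to one driver line, so in medaka I would only suspect the same outcome.

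To settle it, try several doses, singly and daily, alongside matched vehicle. Measure background-subtracted mCherry in both organs, and express loss as 1 − treated mean / vehicle mean. If the approach transfers, some exposure should deplete the heart with little retinal change. Take the lowest such exposure, and claim sparing only if the retinal confidence interval excludes a loss that would matter to you.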